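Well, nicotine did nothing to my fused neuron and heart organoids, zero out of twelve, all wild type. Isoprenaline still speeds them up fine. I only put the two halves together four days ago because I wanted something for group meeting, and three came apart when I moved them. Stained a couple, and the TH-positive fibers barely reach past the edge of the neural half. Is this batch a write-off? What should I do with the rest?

No, it's most likely just too early. Nicotine acts through the neurons, and your staining shows that their fibers haven't reached the muscle yet. The isoprenaline response says the heart halves can respond once they do. Functional connections usually take weeks, and fragile joins at day four are normal.

Wash out the drugs and leave the intact ones alone for a week, apart from gentle half-medium changes every two to three days. Include NGF, around 50 ng/mL, if it isn't there already. Put any separated pairs back in contact in low-attachment U-bottom wells, adding a small drop of Matrigel if they won't stick, and use wide-bore tips whenever you have to move them.

Retest at about two, four and six weeks after fusion, staining one each time for TH and a cardiac marker. Record a baseline at 37°C in 100 nM atropine, since any cholinergic neurons can mask the acceleration. Add 30 µM nicotine while filming for a couple of minutes, and focus on the first 30 seconds, because the receptors desensitize quickly. Wash it out afterwards. If they speed up, check on another day that 1 µM propranolol blocks the effect and that heart-only organoids don't respond. Expect some nonresponders even in a good batch.

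If there's still nothing at six weeks, let the staining guide you. Fibers stalled at the border point to poor contact or insufficient trophic support, so try fresh NGF and embedding. If fibers run deep into the muscle, calcium image the neural half with nicotine, then KCl. A response to KCl alone suggests too few nicotinic receptors, so mature the neurons longer before the next fusion. A response to both points to immature junctions, which need more time.

I'd start another batch now, since staining will use these up quickly. For group meeting, show the TH image and isoprenaline response as your day four baseline.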